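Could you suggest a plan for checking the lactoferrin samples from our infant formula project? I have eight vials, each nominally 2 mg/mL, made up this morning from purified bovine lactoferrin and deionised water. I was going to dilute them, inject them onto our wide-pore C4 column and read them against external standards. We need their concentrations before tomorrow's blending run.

Your plan is suitable. Lactoferrin can read low when it has to be extracted from food and captured on heparin, because food components may retain it and calcium inhibits binding. Your vials contain purified protein in water and go directly onto the HPLC, so neither loss applies. You need no special extraction buffer or cleanup.

1. Mix each vial gently and dilute duplicate aliquots twentyfold, to about 100 µg/mL.
2. Prepare standards spanning 10–250 µg/mL in the same diluent, along with a blank.
3. Run your C4 separation with 0.1% trifluoroacetic acid in both the water and the acetonitrile, monitoring 280 nm.
4. Accept the calibration if r² is at least 0.995, and reinject a middle standard at the end to check for drift.
5. Multiply each reading in µg/mL by 20 and divide by 1,000 to obtain the vial's concentration in mg/mL.

Report those values as they stand. If you later assay the blended formula, check spike recovery in that product, because laboratories have mixed results there, particularly when it is partially hydrolysed.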